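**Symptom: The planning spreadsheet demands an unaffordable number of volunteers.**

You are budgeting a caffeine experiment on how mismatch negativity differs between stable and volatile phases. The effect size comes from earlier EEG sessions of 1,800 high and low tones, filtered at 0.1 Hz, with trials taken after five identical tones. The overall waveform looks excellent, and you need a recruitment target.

Long runs are scarce, so requiring five repetitions leaves only about 55 trials per tone type and phase. With residual drift, the phase contrast is noisy, which shrinks its standardised effect size and inflates recruitment targets.

Require just two identical predecessors in both phases, labelling pitch changes as deviants and each run's third tone as a standard. Expect roughly double the trials and about 30% less measurement error. Recalculate the target from the new contrast's mean and standard deviation. Evidence for this rule is narrow, so compare estimates and intervals under both rules.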